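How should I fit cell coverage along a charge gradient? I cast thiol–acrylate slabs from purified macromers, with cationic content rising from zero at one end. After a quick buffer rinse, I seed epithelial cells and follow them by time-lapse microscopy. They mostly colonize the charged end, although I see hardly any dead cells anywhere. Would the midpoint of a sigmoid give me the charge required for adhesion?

It would describe your slabs as prepared, but it could shift greatly after cleaning. A cured gel may retain unbound polymer or solvent however pure the macromers were. Such residues probably hinder attachment, with strong charge compensating, so even uniform contamination could produce your gradient. Seeing few dead cells does not exclude this, because unattached cells wash away.

Before fitting, dialyze some finished slabs in plenty of water for several days, replacing it daily. Give them one hour in 70% ethanol. Prepare rinse-only and ethanol-only slabs for the same seeding day, then wash everything three times in sterile PBS and equilibrate in medium for an hour at 37°C.

Compare live density profiles across independent runs, including the ratio of the charged end to the neutral end. If the neutral end fills in, charge was not required. Even a tenfold gap can close. Lengthen dialysis until neutral-end counts plateau, and check cell shape, swelling and stiffness too.

The supporting evidence is narrow and no residue has been identified, so your cells may still prove to need adhesive help.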